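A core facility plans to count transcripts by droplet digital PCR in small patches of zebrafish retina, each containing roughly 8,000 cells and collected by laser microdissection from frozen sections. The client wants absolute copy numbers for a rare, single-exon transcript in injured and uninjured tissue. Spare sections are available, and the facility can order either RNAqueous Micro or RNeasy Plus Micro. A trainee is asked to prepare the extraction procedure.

First test RNA from spare sections for a multicopy genomic repeat, omitting reverse transcription. The questions below develop that step.

Question 1. Why use a repeat when droplets already detect single molecules?

A small aliquot may contain no copy of a particular gene while still holding many repeat copies. Any genomic target that does reach a droplet is counted as a transcript, so digital counting offers no protection.

Question 2. Which kit should the trainee try first?

RNeasy Plus Micro is the default, because its DNA-binding column leaves very little DNA at low input. RNAqueous Micro's DNase sounds more thorough, yet can leave DNA that withstands another digest. The ranking rests on sparse whole-embryo evidence and needs confirming in retina.

Question 3. How is the check run and interpreted?

Assay 2 ng from extractions made with and without DNA removal, targeting the repeat and an ordinary genomic locus, with no-template controls. Dilute saturated reactions. The fraction remaining is treated concentration divided by untreated concentration, corrected for dilution. Slight repeat signal alone indicates traces. If both targets amplify, add heat-labile DNase and measure again.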